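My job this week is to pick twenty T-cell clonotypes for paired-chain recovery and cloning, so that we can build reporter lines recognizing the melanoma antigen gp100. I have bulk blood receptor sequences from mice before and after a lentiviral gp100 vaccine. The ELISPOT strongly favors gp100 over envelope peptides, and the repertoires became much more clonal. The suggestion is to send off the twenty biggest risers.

Those risers could give me reporters against the vector preparation. Empty vector can narrow blood repertoires about as much as vaccine, and ELISPOT misses whatever it wasn't given.

Before choosing, I need empty-vector mice matched for production, dose, route and schedule, sequenced before and after injection at equal depth. I will favor expanded clonotypes, especially those above 1%, whose sequences or V/J biases recur in vaccinated mice but not controls. Because repertoires are largely individual, absence from controls proves little. I will clone only candidates also recovered from gp100 multimer-sorted cells.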